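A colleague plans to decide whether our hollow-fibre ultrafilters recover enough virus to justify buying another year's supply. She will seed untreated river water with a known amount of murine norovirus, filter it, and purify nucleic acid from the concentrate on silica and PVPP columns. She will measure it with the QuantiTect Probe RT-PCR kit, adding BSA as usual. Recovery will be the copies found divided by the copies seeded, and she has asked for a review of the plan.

A quick calculation could blame the filter for virus that it actually recovered. Poor amplification and extraction loss both reduce the copies found, and a three-cycle delay makes recovery look about eight times lower.

The first change I recommend is to the mix. BSA alone improves Ct by about a cycle at most. With her kit, T4 gene 32 protein (gp32) improves murine norovirus Ct by several cycles in at least one source-water concentrate that has been through both columns. Why it does so is unsettled, and labs report different outcomes, so she should proceed as follows.

1. Spike equal amounts of murine norovirus RNA into purified extract from unseeded river concentrate and into clean water.

2. Run each in triplicate on one plate, in her BSA mix with and without 25 ng/µL gp32. Include unspiked extract and no-template controls.

3. Keep gp32 if it brings back detection or lowers the extract's Ct by more than the replicates scatter. Otherwise, drop it.

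4. Use the chosen mix for the concentrates, the seed stock and the standards. Boosting only the concentrates could flatter the filter.

5. Run an RNA spike control for each extract, well above its existing signal. If it is more than about two cycles behind water, try diluting or repurifying, then retest.

6. Seed separate portions of unseeded concentrate and clean water with virus just before extraction. Even with both proteins, expect many concentrates to read about 3 to 10 cycles later than water. If this control is late but the RNA spike is not, look for extraction loss.

7. Calculate overall recovery as total copies in the concentrate divided by copies seeded, allowing for dilution and the fractions tested. To estimate the filter's own recovery, divide that result by the fraction recovered from the concentrate seeded in step 6.

I would approve the plan with these additions and base the purchase on that corrected filter recovery.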